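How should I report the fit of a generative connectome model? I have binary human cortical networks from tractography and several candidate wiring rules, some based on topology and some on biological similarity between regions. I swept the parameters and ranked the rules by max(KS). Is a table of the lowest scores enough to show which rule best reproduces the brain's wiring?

Start by counting how many real long connections each rule gets right. Compute recovery as shared edges divided by empirical edges, splitting at roughly 30 and 90 mm. Put each band's false-edge fraction beside it, along with the overall degree rank correlation. A well-scoring model can recover half or more of the short edges and almost none of the long ones.

Your table would hide this because the score is more sensitive to short-edge placement, mostly through clustering. Long edges can be exchanged for others of equal length at a smaller penalty, yet those exchanges do more to change which regions are hubs.

For context, score pairs of real people at the same parcellation and density. A convincing rule reaches their range on both max(KS) and degree correlation. Also fit distance alone and similarity between smoothed random maps, since these can rival biological rules.

If long-edge recovery is poor, examine 10 mm distance windows. Check whether the rule's most probable quarter of edges exists more often than the window's density predicts. If it does not, change the rule, because reranking its outputs is unlikely to rescue the hubs.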